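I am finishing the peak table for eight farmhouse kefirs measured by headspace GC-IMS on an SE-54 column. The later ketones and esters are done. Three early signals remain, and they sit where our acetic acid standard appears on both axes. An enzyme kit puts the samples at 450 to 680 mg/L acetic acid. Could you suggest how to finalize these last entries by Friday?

Start by injecting acetic acid, ethyl acetate and diacetyl individually. On 5%-phenyl columns like yours, the latter two can together imitate all three acid signals, although some labs resolve them, so check locally. Your kit cannot settle this, because IMS may miss even 700 mg/L.

Next, run a yeast-poor cultured milk assayed at 680 mg/L or more. If it lacks those signals, report the acid from the kit and provisionally assign whichever peaks match the other standards. Where diacetyl and the acid coincide, try a polar column or, hardware permitting, a drift tube around 120 °C.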